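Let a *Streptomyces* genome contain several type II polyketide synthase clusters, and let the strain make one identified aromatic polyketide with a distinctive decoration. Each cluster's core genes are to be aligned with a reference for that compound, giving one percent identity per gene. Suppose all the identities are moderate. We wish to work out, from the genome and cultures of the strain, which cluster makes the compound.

Begin with what generates a score. Each functional cluster encodes a minimal PKS: a ketosynthase, chain length factor and acyl carrier protein. These are conserved, so producers and nonproducers alike resemble the reference. The remaining differences may reflect descent more than product structure. Whatever the cause, the producer can have the lower identity at every core gene, while a structural relative's cluster appears only in a competitor's top hits. Moderate scores therefore yield just a candidate list.

Now consider what generates the molecule. It needs backbone enzymes and decorating enzymes, and the simplest explanation places them together. This suggests something to try: find the decoration genes by genome-wide tblastn with characterized enzymes, and see whether exactly one minimal PKS lies with them.

Finally, production requires expression. Since results are not uniform across laboratories, check each ketosynthase transcript in matched producing and nonproducing cultures. One that alone follows the product indicates the likely source, and inactivation with complementation can confirm it.

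The working rule follows: provisionally credit the entire molecule to the sole cluster holding both kinds of genes, and take that cluster to the bench first.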